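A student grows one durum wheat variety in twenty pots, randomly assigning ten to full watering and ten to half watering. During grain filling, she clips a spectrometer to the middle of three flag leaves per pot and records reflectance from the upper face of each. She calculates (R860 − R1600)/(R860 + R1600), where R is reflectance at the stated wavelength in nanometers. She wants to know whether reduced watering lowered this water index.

1. When could leaf orientation distort such a comparison?

It does so when faces are mixed. The lower face returns more light at 860 nm and less at 1600 nm, probably for structural reasons, so the same leaf scores wetter from below.

2. Does that apply here?

No. Every reading came from the upper face, so the groups cannot differ through a change of face.

3. How should she proceed?

She should average the index within each pot, run an ordinary two-sample t-test, and report the difference with its confidence interval.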